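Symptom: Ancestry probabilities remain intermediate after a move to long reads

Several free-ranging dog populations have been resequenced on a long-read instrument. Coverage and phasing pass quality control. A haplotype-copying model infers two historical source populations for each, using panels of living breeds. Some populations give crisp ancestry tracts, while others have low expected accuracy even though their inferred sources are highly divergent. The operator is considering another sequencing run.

Blaming the reads could waste a run and leave the tracts just as uncertain. High source Fst does not promise accuracy, because the model can only exploit differences in how the sources relate to the breed panels.

Diagnosis: Rebuild sources a and b from the most probable segment assignments, skipping fits with a nearly empty minor source. Obtain Fst (F) against each panel p with the Weir–Cockerham estimator and site-specific counts. Then calculate the contrast:

Rst = average over p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Compare populations fitted with the same breeds, as there is no universal threshold.

Action: If the uncertain populations rank low, suspect the panels. Check whether one breed is closest to both sources, and seek donors related more closely to just one. If they rank high, consider old admixture or a very small minor contribution.

Limits: Rst is a rough clue with a narrow evidence base. Crisp tracts with low Rst may also be overconfident, so test simulated mixtures whose true sources are excluded from the panels.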